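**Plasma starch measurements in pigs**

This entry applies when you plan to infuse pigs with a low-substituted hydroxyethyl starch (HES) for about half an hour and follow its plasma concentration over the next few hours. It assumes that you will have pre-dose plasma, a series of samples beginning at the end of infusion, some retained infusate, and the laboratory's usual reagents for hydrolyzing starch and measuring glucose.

1. **Assign every time point to total-glucose analysis.** Infusate-calibrated enzymatic readings can be roughly a fifth lower by the end of infusion, probably because substitution rises early.
2. **Never treat the first post-dose sample as infusate.** Metabolism is already under way, which rules it out for rescaling or as an agreement control.
3. **Isolate the starch to remove free glucose.** Boil 1 ml plasma with 0.5 ml of 35% KOH, add 12 ml absolute ethanol, chill on ice, and centrifuge at 3000 rpm. Allow 60 minutes each for boiling, chilling and spinning.
4. **Hydrolyze it to release its units.** Boil the pellet in 5 ml of 2N HCl for 50 minutes, cool, add 5 ml of 2N NaOH, and filter.
5. **Develop the color in a hood.** Boil 0.5 ml with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cool, and read at 405 nm against infusate standards. This includes substituted glucose, which enzymes miss.
6. **Check pre-dose blanks and fresh cold spikes.** Better accuracy is inferred from the chemistry, so resolve high blanks or poor recovery before reporting.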